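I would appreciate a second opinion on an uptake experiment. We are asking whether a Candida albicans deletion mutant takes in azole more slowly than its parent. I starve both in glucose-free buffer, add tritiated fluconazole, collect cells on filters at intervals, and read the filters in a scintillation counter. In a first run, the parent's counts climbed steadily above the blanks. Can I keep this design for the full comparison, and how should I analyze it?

Compare the initial uptake slopes using equal numbers of equally starved cells, keeping your present buffer. Starvation suppresses energy-dependent efflux, which helps you isolate entry.

Buffer loading becomes a problem when the readout is microscopy of a coumarin-tagged azole. Those probes can leave susceptible cells invisible in PBS, with or without glucose, so they are loaded during growth in rich medium. Exposure is also kept short, because the drug can eventually increase its own uptake, probably by permeabilizing the cells. You are counting tritium, which can detect amounts too small to see in an image, and your rising counts show that the assay is working.

Take several early samples, and filter and wash each one rapidly in the same way. Include cell-free filters and heat-killed cells to estimate nonspecific binding. Subtract that background, convert counts to picomoles using counting efficiency and specific activity, and normalize to cell number. Fit the linear portion for each independent culture, and check that both strains remain viable. A consistently shallower slope in the mutant supports slower import.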